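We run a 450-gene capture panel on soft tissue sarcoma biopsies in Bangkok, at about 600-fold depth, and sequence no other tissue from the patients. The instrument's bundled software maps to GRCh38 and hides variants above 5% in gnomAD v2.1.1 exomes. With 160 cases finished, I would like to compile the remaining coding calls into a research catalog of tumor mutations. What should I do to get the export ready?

Export the calls from before the population filter and redo that step. Deep sequencing makes a call reliable, but your panel depends on the same frequency lookup as an exome. If a widespread inherited allele has no record in that old release, the software lets it through in patient after patient.

After normalizing, query current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Thai reference panel, choosing the closest ancestry groups. A frequency over 5% anywhere is enough for exclusion. An empty field should read "unknown". Give highly recurrent leftovers another check in any additional regional resource.

For exomes, a release upgrade can increase exclusions by tens of percent. The size for your genes and population is uncertain, so filter one call set with each release, subtract the old number excluded from the new, divide by the old number and multiply by 100.

Before releasing the catalog, examine database quality flags and allele numbers for newly excluded calls, since some may be real mutations. Label retained variants as possibly germline if a majority of carriers fall at 40–60% allele fraction, and state that somatic status is unconfirmed without paired normal tissue.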